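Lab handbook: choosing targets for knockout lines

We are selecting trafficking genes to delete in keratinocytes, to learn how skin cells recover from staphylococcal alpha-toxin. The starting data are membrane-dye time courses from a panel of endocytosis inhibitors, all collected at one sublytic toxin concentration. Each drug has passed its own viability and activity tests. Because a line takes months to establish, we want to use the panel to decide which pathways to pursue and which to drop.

Keep a pathway on the shortlist until you know that its inhibitor failed in intact cells. A drug and a toxin can be harmless apart yet damaging together, so a real block may be hidden and the right gene discarded. Chlorpromazine can behave this way with pneumolysin in glia. That evidence is narrow, and keratinocytes need their own test.

1. Repeat the panel over a toxin dilution series reaching far below the original concentration. Include vehicle, drug, toxin and drug plus toxin each time, since the separate viability tests never examined the mixture.

2. Score damage in all groups while uptake is under way. Divide propidium iodide-positive cells by all cells. The value for the mixture matters most, because it determines whether a negative result should influence gene selection.

3. Retain concentrations with clear stimulation, less than about 5% permeabilization and no extra injury from the drug. If a drug sensitizes cells, reduce the toxin and compare at matched cytotoxicity. Substitute another inhibitor if nothing passes.

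4. Divide each trace by its initial fluorescence, then by the similarly scaled trace from its toxin-free control. Pair the mixture with drug alone, so that effects on resting uptake are accounted for. Compare areas under the resulting curves within each experiment.

5. Verify drug activity and try unrelated perturbations with the same damage checks. One drug is too unspecific to justify months of cloning.

6. Rank the targets. Favor pathways whose inhibition lowers uptake in intact cells, even if the effect disappears at damaging doses. Drop a pathway only when several validated perturbations fail across usable doses, and mark the rest as unresolved.

This ranking applies to bulk membrane uptake. If the lines are meant for studying entry of the toxin itself, measure that cargo separately, because it may take another route.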